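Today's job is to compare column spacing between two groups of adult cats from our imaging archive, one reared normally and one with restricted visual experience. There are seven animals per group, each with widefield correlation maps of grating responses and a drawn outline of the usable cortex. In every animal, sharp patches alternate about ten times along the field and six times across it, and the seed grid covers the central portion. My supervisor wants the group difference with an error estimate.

My first question is whether a wavelet will have real periodicity to lock onto. When correlation is high nearly everywhere, the masked map is just a plateau, and its rim can produce a believable wavelength. For data like that I would fit a constant map within every outline and test the real values against it.

Here, though, every cat in both groups shows many distinct cycles, and the seeds sit in the middle of them. There is no featureless plateau for the rim to dominate. I can go ahead with the ordinary analysis and leave out the constant maps.

1. I will apply one broad spatial filter to all the recordings, passing roughly 0.05–3.2 mm, so that the filter does not choose the period for me.

2. I will read an approximate peak-to-peak distance from a few maps in each group and set a common search range that extends comfortably to either side.

3. For each seed's map, I will fit Morlet wavelets with k = 7 at 24 orientations, stepping the wavelength by 0.005 mm, and keep the best wavelength at each location in the central region.

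4. I will average over locations and seeds to get one spacing per cat. Seeds from the same cortex are not independent, so my sample size is seven per group.

5. I will compare the groups with Welch's t-test, plot the individual animals, and give both means along with the difference and its 95% confidence interval.

If the groups differ, I will describe that as a difference in column spacing. If they do not, the interval will show my supervisor how large a change remains compatible with the data. Either way, the write-up will specify grating-evoked activity in adults, since that is what was recorded.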